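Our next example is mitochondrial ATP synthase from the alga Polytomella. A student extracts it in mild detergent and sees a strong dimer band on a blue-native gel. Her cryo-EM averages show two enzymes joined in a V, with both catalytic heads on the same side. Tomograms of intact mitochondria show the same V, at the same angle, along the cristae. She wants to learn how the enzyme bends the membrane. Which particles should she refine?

A hasty verdict that these pairs are detergent artifacts would throw away the very structure she needs. Such artifacts do occur. Extraction can let complexes meet through exposed surfaces, sometimes upside down relative to one another. If you face that problem and need single copies, you try 200 mM arginine from solubilization through affinity elution, drop it for size exclusion, and look for a shift on a blue-native gel.

But remember her tomograms. The same V is present in mitochondria that have never met detergent, so extraction did not create it. This is a native oligomer, and trying to suppress it would work against her question.

She should therefore carry on with her usual buffers, pool the dimer fractions, confirm the subunits, and refine the dimers. If the two halves move relative to each other, she can refine them locally. Finally, she should fit the model into the tomographic density and examine how the contact between the enzymes sets the angle of the surrounding membrane.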